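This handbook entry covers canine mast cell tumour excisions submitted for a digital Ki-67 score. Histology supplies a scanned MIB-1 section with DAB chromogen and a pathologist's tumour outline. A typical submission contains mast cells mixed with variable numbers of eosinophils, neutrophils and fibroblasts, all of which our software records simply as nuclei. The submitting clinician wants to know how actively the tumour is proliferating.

1. Grade nuclei by central DAB intensity, because weak nonspecific granulocyte staining can inflate both total positive density and percent positive.
2. Start with strong below 70, where 0 is darkest and 255 lightest. Staining varies, so adjust on inflamed sections until granulocytes are excluded and clearly labelled tumour nuclei still qualify.
3. Report strong nuclei divided by tumour area in mm², as this appears less biased. Save the other counts, since some cycling tumour cells are pale.
4. Mark heavily inflamed cases as unreliable, because tumour specificity remains unconfirmed without double labelling.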